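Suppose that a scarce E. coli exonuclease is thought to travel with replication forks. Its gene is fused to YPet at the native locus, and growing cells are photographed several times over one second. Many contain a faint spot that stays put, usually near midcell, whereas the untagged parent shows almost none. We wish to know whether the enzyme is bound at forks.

The usual approach subtracts the untagged count, but this covers only autofluorescence and noise. Free fluorophore can give stationary, fork-like foci in roughly 30% of cells while untagged cells give under 1%. Laboratories differ on this, so measure your own background. Delete the exonuclease coding sequence, leaving YPet under the same expression signals, and accept only a reproducible excess over that strain as binding. To link binding to forks, show that the excess disappears in non-replicating cells. Image replisome subunits of known copy number to find how few molecules you could detect.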